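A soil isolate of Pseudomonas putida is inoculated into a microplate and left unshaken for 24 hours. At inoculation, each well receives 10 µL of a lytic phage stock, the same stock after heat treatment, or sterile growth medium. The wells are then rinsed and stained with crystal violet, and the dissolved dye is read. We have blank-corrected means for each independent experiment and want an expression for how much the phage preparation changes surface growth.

Let U be the signal from wells given medium. Live stock multiplies this by some factor a, giving P = aU. Heated stock, although noninfectious, can stimulate biofilm, so it needs its own factor, giving H = bU.

The quantity we want is a. The tempting ratio yields P/H = a/b, which equals a only when b = 1. Whenever b exceeds one, gains shrink and losses grow. If b exceeds a while a exceeds one, the sign flips. With illustrative values of a = 1.2 and b = 1.6, a 20% gain looks like a 25% loss.

Could b be a shared background that ought to cancel? That would require live stock to carry the same effect, which cannot be assumed while its cause is unknown.

We therefore estimate the factors separately within each experiment, as a = P/U and b = H/U. Report 100 × (a − 1) and 100 × (b − 1) as two treatment effects, each describing a whole preparation. Experience varies among laboratories, so determine b yourself for each host and addition time.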